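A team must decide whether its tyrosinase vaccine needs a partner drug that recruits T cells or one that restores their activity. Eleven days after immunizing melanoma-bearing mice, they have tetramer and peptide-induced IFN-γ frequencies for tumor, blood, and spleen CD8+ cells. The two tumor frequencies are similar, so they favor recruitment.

**Does that similarity show that the cells are healthy?**

No. Newly primed, self-reactive tumor cells can fail tetramer staining while abundant peptide still draws out some IFN-γ. IFN-γ divided by tetramer is therefore no functional fraction.

**How would undercounting show up?**

Divide tetramer frequency by IFN-γ frequency after subtracting backgrounds. Values below one in tumor but near one in blood suggest it. Evidence is limited, so check each mouse.

**What should guide the drug choice?**

Compare peptide sensitivity, IFN-γ per responder, and CD107a exposure against spleen. Tumor deficits support restoring activity.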